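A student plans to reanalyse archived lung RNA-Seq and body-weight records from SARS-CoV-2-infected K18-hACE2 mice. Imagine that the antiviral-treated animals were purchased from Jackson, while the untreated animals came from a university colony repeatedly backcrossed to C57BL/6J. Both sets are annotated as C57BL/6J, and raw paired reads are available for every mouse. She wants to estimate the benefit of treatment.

**1. Why is the shared annotation insufficient?**

Jackson-derived K18-hACE2 mice can carry intact Nnt, whereas the backcrossed colony should largely have the C57BL/6J deletion. Background affects weight loss and survival in this model, so it could masquerade as a drug effect. Nnt may contribute, but other loci could be responsible.

**2. How can she establish the genotypes?**

She should search each mouse's reads, for example with BBDuk, for exact 31-base matches to exons 2 and 9 of full-length Nnt, counting each matching pair once. Clear support for both indicates an intact allele, to be confirmed with its zygosity in DNA. Ample exon 2 without exon 9 indicates homozygous deletion, provided a heterozygote would have yielded comfortably more than five exon 9 pairs. That expectation is half the exon 2 count times the exon 9 to exon 2 ratio in similarly prepared carriers.

**3. What should she conclude?**

She should tabulate genotype by source and treatment. If genotype varies independently, it becomes a covariate. If it separates the groups, it is a confounder. Even matching genotypes would not guarantee comparable backgrounds, so she should also report that treatment is confounded with source.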